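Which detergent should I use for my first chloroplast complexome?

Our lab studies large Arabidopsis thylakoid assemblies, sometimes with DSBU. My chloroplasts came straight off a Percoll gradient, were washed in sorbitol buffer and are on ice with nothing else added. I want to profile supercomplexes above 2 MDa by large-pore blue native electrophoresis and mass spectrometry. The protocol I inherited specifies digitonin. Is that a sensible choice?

Yes, go ahead with digitonin. It becomes a poor extractant when chloroplasts have been cross-linked before solubilization, as your lab's DSBU samples may be. Those call for 1% SDS, which their covalently joined assemblies can withstand. Yours have had only wash buffer, so they should extract normally, and SDS would take their supercomplexes apart. Solubilize on ice at your protocol's digitonin ratio, spin out the debris and run the supernatant with the normal Coomassie loading and cathode buffers. Then slice the lane and check that known subunits share their migration profiles.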